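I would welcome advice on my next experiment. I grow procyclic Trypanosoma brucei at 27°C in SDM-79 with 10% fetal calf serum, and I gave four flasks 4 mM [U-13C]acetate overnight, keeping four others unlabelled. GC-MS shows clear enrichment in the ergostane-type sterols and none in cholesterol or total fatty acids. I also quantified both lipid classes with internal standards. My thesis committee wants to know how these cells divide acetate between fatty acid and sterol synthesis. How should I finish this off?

Enrichment is a ratio of incorporated label to pool size, so a large pool can conceal substantial synthesis. Your cells scavenge serum lipids and probably hold five to ten times more fatty acid than sterol. Equal acetate incorporation would give the fatty acids five to ten times less excess, easily lost against natural 13C. Expect the two classes to receive similar amounts despite your flat result.

1. Predict each pool's excess by dividing incorporated tracer carbon by total pool carbon. Take the numerator from an independent source, such as a radiolabel pilot. If the prediction approaches the scatter among your unlabelled flasks, use 14C, whose natural background is negligible. This choice matters most.
2. Incubate about 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate. Keep glucose, threonine and leucine constant, since competing carbon sources can shift the split.
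3. Extract the lipids and transesterify them in methanol and sulfuric acid (40:1) at 80°C for an hour.
4. Separate fatty acid methyl esters from sterols by thin-layer chromatography, and measure the dpm in each band and in a sample of starting medium.
5. Divide band dpm by the medium's dpm per nmol of total acetate, nominally 1,110 here. Express the result per hour per 10^8 cells.
6. Use parallel 13C cultures to identify the sterols being made, plotting each separately. Endogenous sterols should be labelled and cholesterol should not.
7. Report fatty acid enrichment as below detection. Multiply the smallest detectable excess by pool carbon for an upper bound, and compare it with the radiolabel result in matching units.

These rates describe retained acetate label, omitting other precursors and carbon lost along the way. My expectations rest on one strain in rich medium, and dilution is a likely but untested explanation. You could probe it with delipidated serum or longer labelling.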